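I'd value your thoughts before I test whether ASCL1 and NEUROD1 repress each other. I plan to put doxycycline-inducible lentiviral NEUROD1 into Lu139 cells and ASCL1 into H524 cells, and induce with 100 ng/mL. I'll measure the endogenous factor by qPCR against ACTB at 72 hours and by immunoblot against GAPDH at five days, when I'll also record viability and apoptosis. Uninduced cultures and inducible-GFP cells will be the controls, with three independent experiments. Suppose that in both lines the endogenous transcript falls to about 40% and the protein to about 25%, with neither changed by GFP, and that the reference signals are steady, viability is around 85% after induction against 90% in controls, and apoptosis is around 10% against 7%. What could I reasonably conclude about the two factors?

Your qPCR and blot report the endogenous factor per unit of reference material, averaged over the harvested cells. That could fall because living cells make less, or because dying cells lose a short-lived transcription factor while retaining ACTB and GAPDH. Steady references alone wouldn't exclude the latter, but your death measurements put a limit on it.

If there were no repression, and every additional dead cell lost the factor completely while keeping its reference signal, a viability change from 90% to 85% would leave about 94% of the control level. Counting the three extra points of apoptosis separately still leaves about 90%. You see 40% and 25%, which would require most of the culture to be affected. A day-five snapshot can miss cells that have already disintegrated, but those contribute little to the lysate, and the transcript is already down at 72 hours. Death is therefore a very unlikely explanation.

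Could the induction or the assay give the same signal? Unchanged levels in the GFP cells argue against doxycycline, the transactivator or general expression burden, and steady references argue against a normalisation artefact. In each line you measure a different gene from the one introduced, so any cross-detection of the transgene would tend to hide a fall. Agreement between RNA and protein also makes an assay-specific artefact unlikely, and the deeper, later protein loss fits sustained transcript reduction.

You could reasonably conclude that induced NEUROD1 represses endogenous ASCL1 in Lu139, and induced ASCL1 represses endogenous NEUROD1 in H524, by about 60% at the transcript level and 75% at the protein level. That supports mutual antagonism in these lines at the expression levels you induced. Whether the repression is direct or runs through intermediates or a change of cell state remains open, and an early time course with binding data would address that next question.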